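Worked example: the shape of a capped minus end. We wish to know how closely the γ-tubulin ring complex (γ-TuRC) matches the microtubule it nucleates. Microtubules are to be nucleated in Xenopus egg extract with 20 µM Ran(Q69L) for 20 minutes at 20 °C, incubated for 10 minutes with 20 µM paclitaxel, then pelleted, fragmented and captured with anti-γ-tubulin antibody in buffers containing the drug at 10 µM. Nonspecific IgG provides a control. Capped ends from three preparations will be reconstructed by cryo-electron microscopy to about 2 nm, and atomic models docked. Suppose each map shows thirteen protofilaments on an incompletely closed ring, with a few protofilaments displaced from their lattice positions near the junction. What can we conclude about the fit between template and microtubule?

The main interpretive question is whether the mismatch belongs to the junction or was introduced by stabilisation. Paclitaxel binds β-tubulin, alters lattice spacing and lateral contacts, and can change protofilament number when present during assembly. Here, however, nucleation proceeds for 20 minutes before the drug arrives, so most junctions should already be built, and the thirteen protofilaments are as expected. The drug's structural effects are typically on the ångström scale per subunit and distributed along the lattice. To explain these maps, they would have to hold the ring open and shift a few protofilaments far enough to be seen at 2 nm, specifically beside the cap. That is possible but unlikely, whereas an incompletely closed ring directly explains why the adjoining protofilaments are displaced.

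Fragmentation could also damage the ends, but breakage should occur mainly along the shaft. Irregular damage would tend to blur or weaken the averaged density instead of producing the same displacements in three preparations. The IgG control supports specific capture, although it does not test either structural concern.

The reasonable conclusion is that γ-TuRC is an imperfect geometric match to the microtubule it nucleates. A thirteen-protofilament microtubule can remain attached to an incompletely closed ring, with the mismatch accommodated by local protofilament displacement. Docking supports the positions of whole subunits, but not atomic contacts. The maps describe stabilised ends after nucleation, so they do not exclude transient full closure at an earlier stage.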